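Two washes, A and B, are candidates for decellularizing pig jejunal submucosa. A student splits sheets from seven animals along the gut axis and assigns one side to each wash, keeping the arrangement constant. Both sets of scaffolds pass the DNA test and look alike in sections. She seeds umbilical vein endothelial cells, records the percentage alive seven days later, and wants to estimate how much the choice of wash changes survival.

Each sheet contains two adjacent materials, one smooth and one wrinkled, which can support endothelium very differently while looking alike in routine assays.

Write viability as Y = P + R + W + e, representing pig, region, wash and noise. If A lands on wrinkled tissue and B on smooth, subtraction gives

D = (W_A − W_B) − (R_smooth − R_wrinkled) + noise.

Pairing removes the pig, and averaging shrinks the noise, but neither removes the regional term. That term can reach several tens of points and reverse the sign of D. Her data cannot separate the two unknowns.

The regional term cancels when both pieces share a region:

d = (W_A − W_B) + noise.

She must therefore separate the regions by appearance, randomize pieces of each to both washes, and calculate day-7 d for every pig and region. With seven pigs, each region's 95% interval is mean(d) ± 2.447 × SD(d)/√7. Because wash effects may themselves depend on region, she should pool only if the differences agree. The regional term's size rests on little evidence, so she should estimate it as smooth minus wrinkled under one wash.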